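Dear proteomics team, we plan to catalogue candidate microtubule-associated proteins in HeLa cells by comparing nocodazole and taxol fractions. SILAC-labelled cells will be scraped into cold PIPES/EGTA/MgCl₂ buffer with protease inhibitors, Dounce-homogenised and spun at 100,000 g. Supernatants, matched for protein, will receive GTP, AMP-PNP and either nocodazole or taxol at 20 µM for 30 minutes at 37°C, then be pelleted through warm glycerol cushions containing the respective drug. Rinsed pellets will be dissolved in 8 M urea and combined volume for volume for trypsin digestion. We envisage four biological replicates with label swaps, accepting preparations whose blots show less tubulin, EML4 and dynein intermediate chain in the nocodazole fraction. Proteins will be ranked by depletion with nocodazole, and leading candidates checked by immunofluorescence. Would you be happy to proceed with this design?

What I need to establish is whether anything besides microtubule binding would make a protein pellet differently between your two tubes. Cold lysis depolymerises most microtubules, which helps here because it releases tubulin and its partners before the clearing spin. Cold-stable polymers and their proteins will be lost, but that limits coverage without biasing the comparison. EGTA removes calcium that would oppose assembly, although some calcium-dependent partners may be missed.

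AMP-PNP locks many kinesins onto microtubules and may affect other ATPases, so I expect motors and their cargo to be well represented. It is present in both arms, and such proteins are reasonable candidates. Warming can aggregate proteins or assemble actin, while large complexes may sediment on their own, but these backgrounds should give ratios near one. Both drugs are added after lysis, so they cannot cause differences through mitotic arrest or altered gene expression.

The cushion deserves a closer look, because warm glycerol promotes tubulin assembly and could allow polymer to form in the control. Including nocodazole in that cushion guards against this, while taxol protects the other pellet during the spin. Your tubulin, EML4 and dynein blots would reveal a preparation in which the contrast had failed.

Urea can carbamylate lysines and inhibit trypsin, but ordinary cool handling and dilution deal with that, and both labels share the digestion. Combining pellets volume for volume is right because the inputs were already matched. Equalising pellet protein would inflate the nocodazole background and distort the depletion you want to measure. The strongest binders may have nocodazole signals near the noise, making their exact order uncertain without obscuring their enrichment. Label swaps should expose unlabelled contaminants posing as hits.

I would be happy to proceed as designed, and I am fairly confident that the risk of a misleading ranking is low. Some hits will probably bind indirectly, which is acceptable for a candidate catalogue followed by immunofluorescence.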